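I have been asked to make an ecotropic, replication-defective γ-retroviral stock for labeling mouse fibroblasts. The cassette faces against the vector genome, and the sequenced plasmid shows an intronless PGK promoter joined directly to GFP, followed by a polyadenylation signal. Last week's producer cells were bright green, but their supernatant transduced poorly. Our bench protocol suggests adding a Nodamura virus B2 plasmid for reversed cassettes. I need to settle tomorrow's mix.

Is there any reason to depart from the protocol? I would withhold B2 if this vector carried a genome-sense intron with an antisense polyadenylation signal just after the reversed promoter's start site. That insert stops the opposing transcript before it can form double-stranded RNA. B2 then has nothing to rescue and can reduce γ-retroviral titer.

My plasmid, though, runs straight from promoter to GFP. Its polyadenylation signal comes after the reporter, and the green producers agree with full-length transcription. That message can pair with the vector genome, provoking the response that B2 suppresses. The protocol fits this construct.

I will add B2 to the transfer, packaging and envelope plasmids as usual. To measure the yield, I will dilute the harvest onto fibroblasts, pick a well below 20% GFP-positive, multiply its positive fraction by the cells seeded, and divide by the milliliters of supernatant added. I expect only partial recovery, since both RNA strands are still being made, so I will collect a generous volume.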